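**Handling history and colony counts**

Soft agar assays can test whether cancer cells that survive a drug have gained the ability to grow unattached. However, days in low serum can suppress an untreated line's colonies even in full-serum agar, for unknown reasons. Against that baseline, an old ability can look newly acquired.

Cultured rat visceral fat presents a similar difficulty. Angiotensin II normally lowers its lipoprotein lipase mRNA, but fasting the donor abolishes the response, probably by depleting a signalling protein. In each case, earlier deprivation survives the move into standard conditions.

**Worked case**

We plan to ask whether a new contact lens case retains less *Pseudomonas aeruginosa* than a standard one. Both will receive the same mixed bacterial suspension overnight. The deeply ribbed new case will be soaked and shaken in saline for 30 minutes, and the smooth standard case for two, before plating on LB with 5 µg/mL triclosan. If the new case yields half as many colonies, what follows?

The two samples reach one test after different periods without nutrients. The long soak resembles the low serum or the fast, and the selective plate is the later assay. If soaking impairs recovery, the new case will receive credit for bacteria that are merely going uncounted. The result would therefore not establish lower retention.

There are specific grounds for suspicion. After about 30 minutes in PBS, viable *P. aeruginosa* can form far fewer colonies on LB-triclosan. The mechanism is unknown, and saline cannot be assumed either guilty or safe. Since the loss varies with strain and apparently with density, equalizing the soaks may not be enough.

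Hold three independent cultures in saline and in LB broth for both durations, and plate on plain and selective agar. A harmless combination should give a selective-to-plain ratio near one. Then repeat the comparison with equal extraction times, using either cool LB throughout or PBS followed by triclosan-free Vogel–Bonner minimal agar, after confirming recovery and suppression of the other species.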